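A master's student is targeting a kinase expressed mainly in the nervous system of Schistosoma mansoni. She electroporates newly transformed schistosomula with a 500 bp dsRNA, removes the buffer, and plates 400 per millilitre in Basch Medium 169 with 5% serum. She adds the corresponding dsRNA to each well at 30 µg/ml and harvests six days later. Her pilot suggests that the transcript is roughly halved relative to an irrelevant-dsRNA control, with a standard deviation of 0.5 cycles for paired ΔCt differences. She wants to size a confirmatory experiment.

**Question 1. Should she accept a halving as her planning value?**

Yes. Modest knockdown points to a delivery fault when worms go from the pulse into medium lacking dsRNA. At this stage, silencing depends mostly on continued soaking, probably because the gut ingests dsRNA very early. Without that exposure, gut transcripts barely move and tegument transcripts fall by about half, whereas soaking alone usually lowers both by more than three quarters.

She dosed every well after removing the buffer, so that fault is absent. Her target also lies outside those two tissues, where 40–75% is an ordinary outcome.

**Question 2. How many batches does she need?**

She should use the normal paired calculation. A fractional knockdown k equals d = −log2(1 − k) cycles, so a halving is one cycle. For 80% power at two-sided 5% significance, the number of independent batches is approximately 8(s/d)² + 2, with s being the standard deviation of the paired differences. This gives 8(0.5/1)² + 2 = 4. Each batch should come from a separate transformation and be split between kinase and control dsRNA. A fifth would allow for uncertainty in the pilot.

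**Question 3. How should she run and verify the experiment?**

She should keep her density, duration and medium, as survival is far poorer in RPMI. Raising the dose is unlikely to help, and toxicity makes 90 µg/ml the ceiling. Her primers should sit outside the dsRNA region so that residual template DNA cannot obscure the decrease. She should also examine untargeted transcripts and kinase activity, since appearance may not change.

Her pulse is probably dispensable, although the evidence is narrow and laboratories disagree. She can check by comparing soak-only, pulse-and-soak, pulse-and-wash and pulse-before-dsRNA groups, each with an irrelevant control. Moving to adults, older schistosomula, siRNA or another pulse setting would call for such testing. The present experiment can proceed as designed.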